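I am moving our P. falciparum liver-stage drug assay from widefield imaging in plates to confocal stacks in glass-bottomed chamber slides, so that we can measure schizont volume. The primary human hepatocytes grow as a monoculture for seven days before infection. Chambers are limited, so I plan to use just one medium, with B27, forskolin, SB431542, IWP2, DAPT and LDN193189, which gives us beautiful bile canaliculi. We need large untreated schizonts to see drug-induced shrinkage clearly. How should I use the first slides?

Spend them on choosing the medium by parasite size. Changing the microscope leaves the biology as it was: that cocktail maintains differentiated hepatocytes, but will probably give fewer, smaller schizonts than B27 alone. Good canaliculi cannot predict parasite growth, and helpful ingredients need not stay helpful when mixed.

Give the first chambers to serum-free Williams' E plus B27, that base with 0.5 µM IWP2, and your cocktail. IWP2 is the leading choice for size and maturation. If space permits, add 5 µM DAPT as a separate condition, since it helps size and counts. Match the solvent, donor and sporozoite batch throughout.

Begin treatment the day after plating, renew it daily, and restore it after the three-hour inoculation. Collect stacks on days five and seven, recording HSP70-defined size, parasite counts, DAPI, MSP1 and host nuclei. Compare medians over at least three independent infections.

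Accept a mixture only if it exceeds both the base and its strongest single component. Evidence against the cocktail comes mostly from one strain on day five, so let your own cocktail chambers show the penalty.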